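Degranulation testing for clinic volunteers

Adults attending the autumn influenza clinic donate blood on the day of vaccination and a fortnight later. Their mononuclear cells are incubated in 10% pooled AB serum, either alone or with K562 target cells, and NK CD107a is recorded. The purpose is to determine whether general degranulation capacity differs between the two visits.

Comparing CD107a in one serum pool is standard, but can miss vaccine effects with influenza antigen, because the pool's IgG already drives degranulation. K562 cells trigger NK cells without antibody, so neither IgG depletion nor paired plasma is needed here.

1. Run both visits together with one serum lot and target ratio, to limit technical variation.
2. Subtract target-free values to remove spontaneous degranulation, then calculate each donor's change.
3. Repeat several pairs to check reproducibility, because findings on NK cells after vaccination vary by laboratory.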